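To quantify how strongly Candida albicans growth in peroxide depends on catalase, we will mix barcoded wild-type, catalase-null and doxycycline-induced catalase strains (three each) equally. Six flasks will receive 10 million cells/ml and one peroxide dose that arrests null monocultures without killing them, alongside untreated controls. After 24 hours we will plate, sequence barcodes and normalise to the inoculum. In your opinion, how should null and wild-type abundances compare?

I need to follow the peroxide first. In a null monoculture it persists and holds growth back. In the pool it diffuses into catalase-positive cells and becomes water and oxygen, lowering the concentration for everyone. Is that fast enough to matter? Each flask holds roughly three to seven million such cells per ml, depending on induction, which should clear a single sublethal dose in roughly tens of minutes to a few hours. That is a small part of 24 hours.

The nulls are arrested but alive, so they then resume growth, and their barcodes are recovered on plating. They could lose ground through a longer recovery lag, with each lost doubling halving their relative abundance. However, the wild type also pauses under peroxide, and the whole culture has only about four or five doublings available before saturation.

I therefore expect null abundance to be close to wild type, or modestly lower, with far less depletion than the monocultures suggest. That would reflect protection by neighbours and would understate catalase dependence. I would measure dependence in separate cultures, or use a much more dilute pool with peroxide maintained, assaying residual peroxide over the first hours.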